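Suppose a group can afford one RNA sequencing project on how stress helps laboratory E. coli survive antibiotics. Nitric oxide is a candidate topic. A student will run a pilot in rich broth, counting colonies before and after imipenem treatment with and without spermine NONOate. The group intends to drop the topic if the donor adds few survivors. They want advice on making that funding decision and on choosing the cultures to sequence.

**1. Would a negative pilot justify dropping the topic?**

No. In E. coli and Salmonella, an NO dose that gives scarcely any protection from imipenem in rich broth allows most cells to survive in minimal glucose medium. The group could abandon a strong effect because of its choice of broth. A likely part of the explanation is that killing needs the proton motive force, which holds up better under NO in rich broth. More complete growth arrest in minimal medium remains another possibility.

**2. What pilot should the decision rest on?**

It should use both LB with 4% glycerol and minimal E salts with 0.4% glucose. Grow cells in each to log phase, around OD600 0.6, and dilute about 50-fold into the same medium. Split each culture into untreated, 750 µM spermine NONOate, 12.5 µg/ml imipenem and combined arms. Add LB arms with 50 µM CCCP, alone and with imipenem, as a positive control.

Count colonies before treatment and after 2.5 hours. Survival is the later count divided by the earlier one. Compare survival under imipenem with and without donor, separately for each medium. Repair the assay if imipenem fails to kill or CCCP fails to protect, and use less donor if it is lethal alone.

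**3. Is the added medium guaranteed to reveal protection, and how should the money be allocated?**

It is not guaranteed. The effect is known for one strain per species with this drug, donor and dose, so the pilot must establish it for the group's strain. A difference would show that the medium matters without explaining why.

If only CCCP protects, confirm NO delivery, record a negative for both named media, and fund another topic. If NO protects well in both, sequence the usual broth cultures. If it protects much more in minimal glucose, report medium-dependent tolerance, keep the topic, and sequence cultures grown in that medium.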